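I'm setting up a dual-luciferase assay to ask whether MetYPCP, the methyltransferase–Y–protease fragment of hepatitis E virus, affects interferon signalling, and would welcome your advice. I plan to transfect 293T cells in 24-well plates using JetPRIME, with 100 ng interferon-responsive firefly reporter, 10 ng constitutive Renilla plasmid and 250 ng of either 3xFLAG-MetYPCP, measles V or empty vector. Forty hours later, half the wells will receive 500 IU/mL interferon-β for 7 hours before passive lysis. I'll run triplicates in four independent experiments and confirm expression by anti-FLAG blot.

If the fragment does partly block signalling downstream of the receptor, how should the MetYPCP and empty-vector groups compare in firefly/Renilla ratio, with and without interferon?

By lysis, the cells will have spent 47 hours with a viral protein construct, so I would ask whether toxicity could pass for inhibition. Losing cells or slowing translation would lower both luciferases, however, and the ratio largely cancels that. Comparing each construct with its own unstimulated wells also corrects for shifts in baseline. To mislead you, damage would have to spare Renilla while selectively removing the induced firefly signal. That is unlikely with an ordinary 250 ng dose in 293T cells, and substantial cell loss would be obvious in the raw Renilla counts you already collect.

Without interferon, MetYPCP and empty vector should therefore give similarly low firefly/Renilla ratios. With interferon-β, the empty-vector ratio should rise strongly, probably by roughly tenfold or more depending on the reporter. The MetYPCP ratio should also rise above its baseline, but to a clearly lower level, giving a smaller fold induction. Measles V should hold the response near baseline, so a partial block will place stimulated MetYPCP wells between measles V and empty vector.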